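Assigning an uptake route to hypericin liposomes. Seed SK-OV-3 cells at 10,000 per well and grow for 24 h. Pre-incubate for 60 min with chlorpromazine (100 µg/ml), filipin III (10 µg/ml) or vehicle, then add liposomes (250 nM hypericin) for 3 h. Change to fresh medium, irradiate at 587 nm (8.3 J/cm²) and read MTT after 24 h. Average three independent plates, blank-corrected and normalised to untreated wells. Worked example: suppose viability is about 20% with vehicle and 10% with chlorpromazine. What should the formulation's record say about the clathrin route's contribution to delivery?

Chlorpromazine at 100 µg/ml is roughly 300 µM, about ten times the usual concentration for blocking clathrin. Four hours at that level will probably kill most cells through membrane damage alone, and normalising to untreated wells leaves that killing in the result. Blocking a productive uptake route should raise viability, so the fall to 10% is best explained by drug toxicity, which would hide any protection. The record should read: "Clathrin contribution undetermined; inhibitor probably cytotoxic." Repeat at about 5–10 µg/ml, with inhibitor-only wells in light and dark, and normalise each treatment to its matching inhibitor control. Confirm the block with labelled transferrin, and measure cellular hypericin fluorescence directly.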